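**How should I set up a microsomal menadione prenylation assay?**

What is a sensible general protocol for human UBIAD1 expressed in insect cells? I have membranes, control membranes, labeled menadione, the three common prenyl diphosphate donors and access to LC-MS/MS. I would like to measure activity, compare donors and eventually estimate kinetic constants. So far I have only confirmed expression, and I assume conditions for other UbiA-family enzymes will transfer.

**Accepted answer:** The family's standard magnesium supplement transfers badly. In these membranes, GGPP yields the most MK-4 when you add no Mg²⁺. By contrast, MK-3 from FPP increases between 0.1 and 30 mM, and MK-2 from GPP between 1 and 30 mM. Adding it everywhere sacrifices MK-4 signal and distorts specificity. The mechanism remains unproven.

Begin with 100 mM Tris-HCl at pH 8.5 and 1 mM DTT, omitting divalent salts. You will detect no activity without the DTT. Each 1 mL reaction takes 5 µg microsomal protein, 100 nM deuterated menadione and 100 nM of one donor.

The step that matters most is to run **every donor separately at 0, 0.1, 1, 10 and 30 mM added MgCl₂**. Alongside, run mock-infected membranes and reactions lacking DTT, both of which should be nearly blank. After three hours at 37 °C, quench with ethanol, spike in internal standard, extract into hexane and quantify.

For GGPP, work out the following at each level, including the lowest additions:

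Fractional loss = 1 − (rate with added Mg²⁺ / rate without)

From then on, include magnesium only where you measured a benefit. If FPP activity climbs while GGPP activity drops, general damage to the enzyme is unlikely. Present donor comparisons twice, under identical conditions and at each donor's best, and always give the magnesium concentration. Avoid calling the enzyme metal-independent unless you have done chelation and add-back, because membranes bring some Mg²⁺ with them.

For kinetics, span apparent Km values of roughly 30 nM for menadione and 175 nM for GGPP. The second is an extrapolation, so extend your range well past it.

Finally, reports disagree. Purified, desalted enzyme at micromolar GGPP can be stimulated by magnesium and prefer pH 7.0. Scan pH and titrate from zero for your own material, and again for other preparations, homologues or much higher donor levels.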